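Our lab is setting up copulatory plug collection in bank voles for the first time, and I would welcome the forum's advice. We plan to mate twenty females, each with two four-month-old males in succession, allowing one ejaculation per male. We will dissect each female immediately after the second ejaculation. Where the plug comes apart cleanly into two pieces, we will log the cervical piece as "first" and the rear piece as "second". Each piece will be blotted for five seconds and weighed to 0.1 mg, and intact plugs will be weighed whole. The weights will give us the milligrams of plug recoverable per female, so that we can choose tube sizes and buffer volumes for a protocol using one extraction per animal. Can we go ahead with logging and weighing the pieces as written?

The main doubt is whether the two pieces really correspond to the two males. A second male could dislodge the first plug, push material past it or deposit a plug that fuses with it. A single plug might also break cleanly in two. Position therefore does not establish which male produced a piece.

That uncertainty would matter for a comparison of male contributions, but the stated quantity is recoverable mass per female, with one extraction per animal. The pieces add to the same total whichever label each receives, and intact plugs supply that total directly. Any material displaced during the second mating would likewise be unavailable for extraction, so its absence does not bias the estimate for this mating design.

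Loss after mating is another possibility, but immediate dissection leaves little time for a plug to be shed or degraded. Surface fluid could inflate the weights, and split plugs expose more surface, but the fixed blotting time should keep such differences small relative to the choice of a tube or buffer volume. Blotted wet mass is also an appropriate measure of what will enter the tube.

Balance resolution is unlikely to matter either. Two readings rounded to 0.1 mg carry a combined rounding error of at most 2 × 0.05 = 0.1 mg. For an assumed total of 20 mg, that is 0.1/20, or 0.5%, and even for a 4 mg total it is only 0.1/4, or 2.5%. Twenty females should give a serviceable picture of the typical mass and its spread.

The logging and weighing can go ahead as written, with high confidence that the totals per female will be adequate for choosing tubes and buffer volumes.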